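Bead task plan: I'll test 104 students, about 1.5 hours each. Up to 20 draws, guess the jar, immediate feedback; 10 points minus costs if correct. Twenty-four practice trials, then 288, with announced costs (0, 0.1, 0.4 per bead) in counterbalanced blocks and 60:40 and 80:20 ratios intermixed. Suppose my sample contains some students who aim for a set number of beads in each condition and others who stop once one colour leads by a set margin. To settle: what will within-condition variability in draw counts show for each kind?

Each student gives 48 trials per condition. A set number ignores the colours drawn, whereas the time to reach a margin depends on them: a lead of three might take three beads or fifteen. Could fatigue or carryover between blocks blur this? Shifting a target for a whole block changes its mean without widening its spread, and counterbalancing distributes such shifts across costs. Drifting by a bead or two adds little beside the variation from random sequences.

Fixed-number students will therefore cluster tightly, with standard deviations of roughly a bead or less. Margin students will vary much more, roughly two to five beads for margins of two or three, and most at 60:40.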